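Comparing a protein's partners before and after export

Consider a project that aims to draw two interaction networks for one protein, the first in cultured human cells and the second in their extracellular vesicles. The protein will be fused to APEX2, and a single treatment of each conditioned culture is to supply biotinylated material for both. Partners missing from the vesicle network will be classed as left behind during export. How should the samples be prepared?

Each network needs its own labelling reaction. With APEX2-GABARAP overexpressed in HEK293 cells, treating the dish biotinylates the cells but leaves vesicles without detectable label, and the same should be assumed for other fusions. Exported partners would then wrongly appear to have been left behind.

Withdraw the medium first, clear it by centrifugation, concentrate it tenfold and pellet the vesicles with a polymer reagent. Apply biotin-phenol and H2O2 to the intact pellet, quench, and treat the cells independently. Build the vesicle network from proteins enriched in this pellet's pulldown over that of an unlabelled pellet.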